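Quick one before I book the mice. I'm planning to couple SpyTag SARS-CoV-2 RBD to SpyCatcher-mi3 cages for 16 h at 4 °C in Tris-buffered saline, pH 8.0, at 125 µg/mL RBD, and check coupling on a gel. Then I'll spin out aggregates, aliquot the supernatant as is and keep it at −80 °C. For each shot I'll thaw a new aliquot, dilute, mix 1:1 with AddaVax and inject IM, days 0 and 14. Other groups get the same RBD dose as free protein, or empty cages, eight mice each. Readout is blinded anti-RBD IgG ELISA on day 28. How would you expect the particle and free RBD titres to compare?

The comparison depends on how much folded, particle-bound RBD reaches the muscle. SpyTag and SpyCatcher react efficiently overnight at pH 8.0, and their isopeptide bond will not reverse during storage or dilution. Any uncoupled RBD stays in the supernatant and is injected too, but it merely acts like the free antigen. Provided the gel shows mostly conjugate, that fraction matters little.

The spin is the first step at which much antigen could be left behind, because precipitated cages take their RBD into the pellet. The delivered dose would then be below the nominal one. Multivalent display typically improves titres by roughly tenfold or more, so erasing the advantage would probably require losing most of the material. That is unlikely with this soluble scaffold, and running samples from before and after the spin on the planned gel would reveal it.

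Freezing without cryoprotectant could aggregate the cages or unfold the RBD, and no second spin is planned. However, mi3 is a very stable cage, RBD is a compact domain held by disulfides, and each aliquot is thawed only once. Damage should be minor, and any small aggregates would still be injected and remain immunogenic. AddaVax is a mild squalene emulsion that should leave the particles intact.

In the mouse, arrayed RBD cross-links B cell receptors, is retained better in lymph node follicles and gains T cell help from the scaffold. Small, monomeric RBD has none of these advantages. Antibodies against the cage will also form, but will not register on plates coated with RBD alone.

The particle group should therefore have clearly higher anti-RBD IgG on day 28, by a rough estimate of one to three orders of magnitude, with the widest gap at low doses. Free RBD should give low, variable titres, and empty cages should read near background. The plan can go ahead as written.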